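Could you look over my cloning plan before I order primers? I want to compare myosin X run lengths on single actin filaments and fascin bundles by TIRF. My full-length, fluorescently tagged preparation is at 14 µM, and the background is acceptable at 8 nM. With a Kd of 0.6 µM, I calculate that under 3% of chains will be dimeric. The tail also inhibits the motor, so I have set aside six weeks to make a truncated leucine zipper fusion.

Calculating dimerization at the imaging concentration assumes equilibrium, which a fresh dilution need not have reached. Yours starts about 86% dimeric, and Kd alone gives no decay rate. Even with tail inhibition, the active minority can suffice without cargo. Test the native protein before ordering anything.

1. Hold it at 14 µM while preparing the chamber.
2. Dilute to 8 nM and load immediately, repeating this for each chamber.
3. Follow run frequency over time and compare it with an aged dilution, because the dimer lifetime remains unmeasured.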